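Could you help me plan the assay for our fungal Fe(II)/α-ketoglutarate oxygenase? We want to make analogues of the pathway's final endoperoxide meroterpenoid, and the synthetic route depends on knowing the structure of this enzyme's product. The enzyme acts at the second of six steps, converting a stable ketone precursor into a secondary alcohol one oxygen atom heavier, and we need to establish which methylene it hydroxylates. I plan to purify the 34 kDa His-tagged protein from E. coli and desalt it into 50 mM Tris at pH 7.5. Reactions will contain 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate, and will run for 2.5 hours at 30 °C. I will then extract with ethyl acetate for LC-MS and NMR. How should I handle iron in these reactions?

Your reaction list contains no iron, and the purified protein may not bring enough with it. These enzymes bind Fe(II) fairly loosely, so nickel chromatography and desalting can leave the site largely empty or occupied by the wrong metal. Ascorbate helps keep iron reduced but cannot replace it.

The strongest reason to hesitate over adding iron is the endoperoxide, since Fe(II) can cleave O–O bonds and leave you assigning a rearrangement product. However, that group belongs to the final metabolite. Your second-step reaction turns a stable ketone into an alcohol with just one extra oxygen, so it makes no peroxide, and neither compound should need protecting from iron.

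Iron, ascorbate and air can also generate radicals that hydroxylate substrates nonenzymatically. That would tend to give traces of several isomers, which you are unlikely to confuse with one dominant enzymatic product. Nor would free iron be expected to change which methylene the active site selects.

Fe(II) does oxidize in aerated Tris at pH 7.5, but you need only 250 µM ÷ 10 µM = 25 turnovers, with excess ascorbate present. Anaerobic incubation would be counterproductive because oxygen is a substrate. Paramagnetic broadening in the NMR is also unlikely, because iron salts stay largely in the aqueous phase during ethyl acetate extraction.

I would therefore handle iron in the usual way. Add ferrous ammonium sulfate to 100 µM from a freshly prepared stock in water, after the ascorbate and just before starting the reaction, then incubate with access to air and extract as planned. I expect a main product 16 Da heavier than the substrate that survives the workup for NMR assignment. I am confident that this iron treatment suits the chemistry, although the conversion will depend on how active your protein is.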